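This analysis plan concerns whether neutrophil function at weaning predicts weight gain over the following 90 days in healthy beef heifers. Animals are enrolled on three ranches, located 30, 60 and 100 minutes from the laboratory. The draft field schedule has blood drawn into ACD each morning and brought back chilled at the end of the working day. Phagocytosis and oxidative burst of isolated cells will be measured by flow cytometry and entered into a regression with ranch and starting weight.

The predictors must describe the animal, so we will replace evening delivery with a courier and start isolation within three hours of the first bleed. Neither ACD nor EDTA prevents apoptosis in chilled blood, and roughly a third or more of neutrophils are affected by twelve hours. Each ranch's bleeding window will be 180 minutes minus travel, packing, handover and a margin. We will record delays and plot both predictors against them before fitting. Because evidence for this limit is thin, we will first compare annexin V/propidium iodide double-negative fractions in paired immediate and longest-delay tubes.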